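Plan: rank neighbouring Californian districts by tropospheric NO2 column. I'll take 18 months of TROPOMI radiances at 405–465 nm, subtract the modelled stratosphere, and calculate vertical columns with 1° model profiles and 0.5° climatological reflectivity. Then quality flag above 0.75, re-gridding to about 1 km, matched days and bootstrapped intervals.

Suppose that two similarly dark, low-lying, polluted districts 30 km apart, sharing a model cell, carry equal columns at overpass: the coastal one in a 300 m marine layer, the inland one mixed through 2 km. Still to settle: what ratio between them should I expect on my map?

Both districts share one model cell, so the retrieval will assign them essentially the same vertical NO2 profile, although their real profiles differ greatly. That matters at 405–465 nm over dark ground. Much of the light reaching the satellite has been scattered back by air before it gets to the lowest few hundred metres, so NO2 near the surface leaves a weaker signal than the same amount higher up.

As rough clear-sky values, the air mass factor might be 0.8–0.9 for NO2 confined below 300 m and 1.2–1.3 for NO2 mixed through 2 km. Equal columns would then produce tropospheric slant columns in a ratio near 0.7. Dividing both by the same model air mass factor preserves that ratio, whichever district the model describes better. The exact figure depends on reflectivity, viewing geometry and aerosol.

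The later steps will not remove this bias. Quality filtering rejects cloudy or faulty scenes, re-gridding adds no vertical information, and matched days retain the mixing contrast. Bootstrapping 18 months of data will simply put a narrow interval around the biased ratio.

I should therefore expect a coastal-to-inland ratio of roughly 0.7, plausibly 0.6–0.8, and the map would wrongly rank the coast as having less NO2. Before ranking, I'll recalculate the air mass factors using profiles at a few kilometres' resolution that capture the marine layer, checked against local mixing heights.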